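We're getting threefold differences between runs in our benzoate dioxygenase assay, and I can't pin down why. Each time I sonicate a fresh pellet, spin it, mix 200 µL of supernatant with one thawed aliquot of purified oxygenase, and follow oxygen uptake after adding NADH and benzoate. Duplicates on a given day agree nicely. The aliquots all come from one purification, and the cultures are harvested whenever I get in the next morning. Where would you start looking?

I'd start with the harvest time. Your supernatant presumably supplies the reductase, so the rate may be tracking how much each culture contains. That can change considerably with time in stationary phase or after the inducer runs out. Good duplicates only show that the steps after making the extract are reproducible.

These are the causes I'd consider, in order:

1. The cultures differ in age. Inoculate from a starter to a set OD, keep induction consistent, and harvest at a fixed OD in mid to late exponential phase.
2. Sonication varies. Fix the cell density, volume, probe depth and pulse program, and keep everything on ice. Measure protein and add a fixed amount, since 200 µL could contain quite different quantities.
3. The oxygenase loses activity after thawing. Standardize its time on ice, and see whether a brief preincubation with about 50 µM fresh ferrous iron restores low rates.
4. Background or calibration shifts. Calibrate daily at the assay temperature, use fresh NADH, and subtract the rate before benzoate addition. Membranes left in the supernatant can consume plenty of oxygen with NADH, and ultracentrifugation removes most of that activity.

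For the quickest diagnosis, freeze pellets from one culture at your earliest and latest usual harvest times. Lyse two of each and assay them together with one oxygenase aliquot. Also measure protein and NADH-dependent cytochrome c reduction at 550 nm as a rough reductase readout. Differences between harvests implicate culture age, while differences between matched pellets implicate lysis. If all four agree, look at the oxygenase and electrode.

The simplest lasting fix is to make one large batch of extract, flash freeze single-use aliquots and store them at −80 °C. Titrate it once, and if you want to measure oxygenase activity, work where doubling the extract barely changes the corrected rate. If background prevents that, switch to purified reductase.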